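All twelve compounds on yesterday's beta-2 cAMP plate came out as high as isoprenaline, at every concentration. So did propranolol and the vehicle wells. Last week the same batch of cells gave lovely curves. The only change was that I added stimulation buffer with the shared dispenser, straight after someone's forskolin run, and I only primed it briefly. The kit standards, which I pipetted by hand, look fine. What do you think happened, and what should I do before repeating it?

Almost certainly forskolin carried over from the dispenser. It activates adenylyl cyclase directly and clings to tubing, which explains high vehicle and propranolol wells alongside normal standards.

Before repeating:

1. Make fresh stimulation buffer, since yesterday's may be contaminated.
2. Flush the dispenser with 70% ethanol, if compatible, then plenty of water, and prime thoroughly with buffer.
3. Test cells in triplicate with fresh buffer by hand, fresh buffer through the dispenser, and old buffer by hand. Include an isoprenaline control.

If only the dispensed buffer raises cAMP, replace the cassette or pipette by hand. If the old buffer does, it was contaminated or misprepared. If all three do, check cell number and IBMX concentration.

Rerun the compounds once baseline is back to last week's level, ideally keeping a separate cassette for forskolin.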